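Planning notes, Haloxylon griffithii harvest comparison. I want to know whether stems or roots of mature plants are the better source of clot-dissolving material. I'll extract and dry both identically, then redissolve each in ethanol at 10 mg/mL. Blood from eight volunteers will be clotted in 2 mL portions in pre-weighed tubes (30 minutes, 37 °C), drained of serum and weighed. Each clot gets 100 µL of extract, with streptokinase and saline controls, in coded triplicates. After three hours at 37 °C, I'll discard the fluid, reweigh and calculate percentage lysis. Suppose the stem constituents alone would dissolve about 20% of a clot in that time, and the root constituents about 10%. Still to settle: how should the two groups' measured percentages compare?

The ethanol is worth considering, because it can lyse red cells and draw water from a clot, and your balance would count both as lysis. Saline won't reveal that. However, 2 mL of blood leaves a clot of roughly 1 g, so 100 µL of ethanol dilutes to around 10% as it soaks in. I would roughly expect it to shift the weight by several percentage points, perhaps ten or so, with some hardening where it first lands.

Both extracts carry the same ethanol dose, so that shift should be largely shared. To erase a difference of about 100 mg per clot, the solvent would have to act very differently in the two groups, fix most of the clot, or destroy nearly all of it. None is likely at this volume.

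You should therefore see stems above roots by roughly ten percentage points, and your design can identify the better source. Both readings will probably include a common background from solvent and continued serum loss, so a background of ten points would give about 30% and 20%. Add an ethanol-only tube for each donor if you also want to quote absolute activities or claim a twofold difference.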